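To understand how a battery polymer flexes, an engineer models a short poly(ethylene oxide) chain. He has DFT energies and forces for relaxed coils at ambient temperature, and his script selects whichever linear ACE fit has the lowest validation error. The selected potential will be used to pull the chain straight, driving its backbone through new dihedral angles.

**Which energy baseline will his script probably favor?**

It will favor the training average, which tends to interpolate among coils a little better.

**How could that spoil the pulling simulation?**

That baseline gives the chain no net binding relative to its atoms and alters the extrapolated surface. Backbone rotations that should resist pulling may instead release energy.

**How should he set the baseline?**

He should fix each one-body term at that element's free-atom energy, computed in its ground spin state with matching DFT settings, and allow no further offset. A DFT scan through the new angles then checks the barriers.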